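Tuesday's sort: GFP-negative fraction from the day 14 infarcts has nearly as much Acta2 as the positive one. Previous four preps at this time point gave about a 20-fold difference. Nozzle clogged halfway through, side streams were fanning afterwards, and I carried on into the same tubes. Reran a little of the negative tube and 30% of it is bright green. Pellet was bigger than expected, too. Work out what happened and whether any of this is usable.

The clog almost certainly spoiled the sort. A partly blocked nozzle shifts the breakoff and drop delay and makes the side streams fan, so cells land in the wrong tubes. That explains the bright green cells and the large pellet, and four good preps argue against biology.

Contamination of 30% would by itself cut a 20-fold difference to about threefold. Yours is smaller still, so the positive tube probably picked up negatives too.

What you can keep depends on what's left:

- Intact cells, if freshly collected or fixed, can be re-sorted in purity mode, though you may lose half. Live cells held since Tuesday won't give trustworthy expression.
- Lysate or RNA can't be unmixed. Exclude both fractions from the comparison and keep them for primer testing.
- The positive fraction is usable alone only if a rerun shows your usual purity, ideally above 95%.
- Cytometry recorded before the clog is fine for GFP frequencies. Find the cutoff by plotting scatter against time.

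For the repeat, filter through 35 to 40 µm mesh just before loading, add DNase I during digestion, and run about 5 million cells per ml through a 100 µm nozzle. After any clog, remove the tubes, clean the nozzle, reset the drop delay and check a test sort before collecting into fresh ones. Swapping tubes every 15 minutes limits what one clog can ruin.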